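Where does the error go when a fixed assumption is wrong?

In fitting energy curves to simulations, one may set the noise equal to the sampling error. The model's own shortcomings then have no outlet, so the fit makes the curve too wiggly. Estimating the noise alongside everything else relieves this.

In measuring electron hopping from spectra, one may borrow a line width from a molecule without hopping. Since hopping narrows lines, that width is probably too large, and the fitted rate may rise to compensate. Both fits pass the error to whatever can move.

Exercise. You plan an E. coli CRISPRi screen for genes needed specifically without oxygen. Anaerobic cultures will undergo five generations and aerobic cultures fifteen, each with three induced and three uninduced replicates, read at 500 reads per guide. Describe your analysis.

Solution. It is tempting to fix aerobic depletion at three times anaerobic depletion by dividing by generations. That factor is our borrowed width or preset noise, and the oxygen interaction is what can move. Fold changes may scale nonlinearly, creating false anaerobic hits if they plateau, or false aerobic ones if knockdown lags.

Plot the two sets of log2 fold changes against each other. If a straight threefold relationship fails, compute strain doublings, n = m + log2((x + 0.5)/b), from culture generations m, induced abundance x and mean uninduced abundance b, both in counts per million. Align the induced samples by cyclic LOESS, giving n*, and recover counts as b × 2^(n* − m), rescaled to the original totals and rounded. Replot before testing interactions. If the slope remains three, code exposure as generations; if it is near one, use induced versus uninduced.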